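When deleting a short basic motif makes a protein cytoplasmic and disrupts its co-immunoprecipitation (co-IP) with a nuclear partner, adding a nuclear localization signal (NLS) can hide the motif's importance. The added NLS restores both localization and association, even from a distant site, so the motif seems needed only to reach the nucleus. Yet changing one residue of the native motif can remove most or all co-IP while the protein stays nuclear.

**What should I do instead?**

Change only the third residue of the four-residue classical NLS core, the position least important for binding the import receptor, importin. Make one mutant with alanine and, if a nuclear paralog associates poorly, another with the third residue of that paralog's NLS. Repeat the co-IP with no added NLS, and confirm nuclear localization by imaging.

**How do I read the result?**

For a new pair, compare the point mutants with wild type, the deletion and the rescued deletion, using matched inputs and a tag-only control. If a well-expressed nuclear mutant loses co-IP, nuclear location alone does not explain association, so test binding directly. If the mutants associate normally, report the binding role as unresolved, because the basic residues could serve both import and binding. If a mutant becomes cytoplasmic, try another substitution.

**Does lost co-IP mean that the motif contacts the partner?**

Not necessarily, because two untested explanations fit. The added NLS may replace a contact made by the similar native motif. Alternatively, importins may bridge the pair, with the point mutants holding importin well enough for import but too weakly for co-IP.

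Before claiming a second function, test the purified proteins with and without importins. Reproducing the co-IP pattern without importins supports a separate role in binding, whereas needing them supports bridging. No wild-type binding in either condition is inconclusive.

**How far does this hold?**

The effect is established for the tagged Arabidopsis protein VIN3 and its partner VAL1, overexpressed in human HEK293T cells. That does not establish the motif's importance in plants, or make rescue safe for other pairs or signal types.

**When is an added NLS enough?**

Use it when you are asking only why the deletion is cytoplasmic, or when the purified deletion, without an added NLS, already binds as well as wild type. Otherwise, mutate the third position, and do not call the motif import-only from rescue.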